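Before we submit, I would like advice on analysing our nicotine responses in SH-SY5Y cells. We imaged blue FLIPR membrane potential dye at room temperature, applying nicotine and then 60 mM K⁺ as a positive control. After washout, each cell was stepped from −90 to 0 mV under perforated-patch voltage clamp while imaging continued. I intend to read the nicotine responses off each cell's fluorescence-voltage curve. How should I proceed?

Go ahead as you intend. Dye calibrations become doubtful when voltages are calculated from K⁺ concentrations, because assumed permeabilities or assumed K⁺ dominance may be wrong. Your amplifier set the voltages in the same cells, and the K⁺ addition plays no part in the scale.

Subtract background, take the plateau fluorescence at each clamp step, and regress its natural logarithm on voltage. Divide each cell's ln(F/F0) for nicotine by its own slope, with F0 taken just before the drug. Report those millivolt changes without further correction.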